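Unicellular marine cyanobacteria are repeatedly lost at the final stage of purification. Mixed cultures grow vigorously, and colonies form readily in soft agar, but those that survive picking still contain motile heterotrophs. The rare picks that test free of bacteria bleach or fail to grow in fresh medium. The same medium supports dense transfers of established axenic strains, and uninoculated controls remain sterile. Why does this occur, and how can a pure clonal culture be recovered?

The likeliest explanation is that purification removes bacteria that protect the cyanobacteria from hydrogen peroxide. Illuminated media generate peroxide, and many marine picocyanobacteria have little or no catalase. Dense cultures can detoxify it collectively, whereas a few isolated cells cannot, so successful dense transfers do not show that the medium suits a single colony.

Two other causes merit testing. The isolate may need something its companions supply, such as vitamin B12 or reduced nitrogen, or small inocula may suffer from excess light or trace metal toxicity. Contaminated picks probably persist because motile bacteria swim through soft agar, and the colonies they reach survive best.

To distinguish these, serially dilute an established axenic strain with and without catalase. Rescue at low density implicates peroxide, while failure in both series suggests light or toxicity, calling for shading and acid-washed vessels. If only the new isolates fail, try vitamins and 50 to 100 µM ammonium.

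To recover a pure clone, grow it above live helper bacteria on a filter, which allows chemical exchange but blocks swimmers:

- Start with an exponentially growing mixed culture, ideally under 10% heterotrophs.
- Mix a helper such as Alteromonas at 100,000 cells/mL into 0.3% low-melting-point agarose medium at 35 °C. Once set, overlay a 0.2 µm polyethersulfone filter.
- Immediately spot 10 µL drops averaging about one cyanobacterium, with separate undiluted controls. Dry completely in a laminar flow hood, since contaminants swim and multiply in wet spots.
- Seal and incubate upright at 10 to 20 µmol photons per square metre per second for four to six weeks. Colony counts matching the input support clonality.
- Pick into 200 µL of fresh medium containing filter-sterilised catalase at about 50 U/mL or 1 mM sodium pyruvate. Avoid HEPES, which generates peroxide in light.
- Expand only two- to fivefold at each step, retaining the scavenger until cultures are dense.

Not every strain grows on filters. If another helper also fails, sort single pigmented cells or dilute to extinction in several humidified 96-well plates with scavenger, allowing eight weeks and expecting low recovery. Choose dilutions where fewer than one well in five grows, and repeat to secure clonality. If necessary, add a catalase-positive helper that is sensitive to an antibiotic the cyanobacterium tolerates, removing it only once the clone is dense.

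Confirm purity by DNA staining with microscopy or flow cytometry, plus several organic test broths held for three weeks, since many marine bacteria never grow on agar. Repeat after three antibiotic-free transfers, then cryopreserve promptly.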